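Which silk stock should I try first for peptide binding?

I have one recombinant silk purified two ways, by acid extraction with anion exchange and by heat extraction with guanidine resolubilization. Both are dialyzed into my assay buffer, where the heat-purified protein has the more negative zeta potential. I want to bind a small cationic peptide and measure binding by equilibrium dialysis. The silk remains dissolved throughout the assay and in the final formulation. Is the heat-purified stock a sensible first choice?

The usual approach is to pick the more negative protein for a cationic partner, and its weakness is that the ranking can reverse when silk is salted out into spheres. Acid-extracted material that has skipped guanidine can then present the more negative surface, possibly because it packs differently. Anyone making spheres therefore needs to judge charge and loading on the finished particles.

Your silk stays dissolved, however. There is no assembly step to change the ranking, and you measured the protein in the state and buffer in which the peptide will encounter it. Starting with the heat-purified stock is reasonable.

Go ahead with ordinary equilibrium dialysis. Choose a membrane that retains the silk and passes the peptide, hold pH and ionic strength constant, and include a cell without silk to check equilibration and losses to the membrane. At equilibrium, subtract the peptide concentration in the buffer chamber from the total in the silk chamber to obtain the bound concentration. Charge is a first guide, and this measurement will also capture any hydrophobic contribution.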